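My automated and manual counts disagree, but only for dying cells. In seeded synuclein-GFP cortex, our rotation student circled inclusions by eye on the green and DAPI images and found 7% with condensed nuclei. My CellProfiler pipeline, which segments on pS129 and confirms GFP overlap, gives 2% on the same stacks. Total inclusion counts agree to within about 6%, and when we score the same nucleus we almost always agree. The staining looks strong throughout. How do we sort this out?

Segmenting on pS129 is probably leaving out the dying cells before you score them. In synuclein-GFP mice, a small subset of inclusions can lack pS129 even in well-stained tissue, and these often sit beside condensed nuclei, for reasons that aren't clear. Your totals are less reassuring than they look: of 100 inclusions with seven condensed nuclei, missing just five of those gives about 2% while barely changing the count.

To check, match the student's circles to the pipeline's objects and inspect the manual-only ones in each channel. If they have little or no pS129, segment on intense, compact or flame-shaped GFP and record pS129 as a measurement, setting intensity and size thresholds against unseeded transgenic tissue. Report the condensed fraction per mouse over all GFP-defined inclusion-bearing cells, then split it by pS129 status.

If their pS129 is bright, step through the modules to see where they drop out. Size or shape filters may reject compact inclusions, or small pyknotic nuclei may be discarded or merged with neighbours. Lower the minimum diameter and adjust declumping accordingly.

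The extras could also be autofluorescent debris that the student took for inclusions, in which case they should glow in an unused channel too. A conformation-specific synuclein antibody or an amyloid dye on spare sections would help confirm real aggregates. Add Iba1, since microglial inclusions usually lack pS129 too and may be engulfed debris, and TUNEL to support death.

Validate the revised pipeline on fresh stacks scored blind, with plenty of dying cells included, or fall back on automated GFP detection with manual nuclear scoring. Recheck earlier results too, since this bias would understate toxicity.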